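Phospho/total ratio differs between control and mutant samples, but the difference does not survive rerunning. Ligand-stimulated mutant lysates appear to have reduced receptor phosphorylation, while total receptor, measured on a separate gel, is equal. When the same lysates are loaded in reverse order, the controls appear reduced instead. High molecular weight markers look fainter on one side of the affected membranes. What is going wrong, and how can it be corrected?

Uneven transfer is the likeliest cause, because the deficit follows lane position and the large markers fade too. Total receptor on a separate gel cannot correct for this.

- Confirm it by staining the membrane with Ponceau and the transferred gel with Coomassie, looking for protein left on the faint side.
- Replace worn sponges, roll out bubbles, check that the cassette closes evenly and submerge it fully. If the pattern persists, inspect the electrodes or borrow another unit.
- For large receptors, try cold wet transfer overnight at 30 V with 10% methanol.
- Alternate control and mutant lanes, with the same lysate at both edges.
- Measure phospho and total on one membrane, by two-color fluorescence or reprobing.

Treat the mutant effect as unproven until the edge lanes agree and it survives reversed loading.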